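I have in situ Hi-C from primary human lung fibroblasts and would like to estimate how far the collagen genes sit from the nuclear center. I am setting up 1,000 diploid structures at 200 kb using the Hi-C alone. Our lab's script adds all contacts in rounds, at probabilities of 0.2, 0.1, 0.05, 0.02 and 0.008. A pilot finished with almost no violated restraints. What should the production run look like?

Extend the interchromosomal schedule with rounds at 0.004 and 0.002, leaving the intrachromosomal setting alone. Ending at 0.008 excludes a vast number of infrequent contacts whose combined pull determines where chromosomes lie, so your genes could land at the wrong depth. The pilot's clean report only describes contacts you supplied.

At 0.002, a contact occupies about 1,000 × 0.002 = 2 structures. That looks negligible, but collectively these contacts are essential.

In every round, cycle between contact assignment and coordinate optimization until they converge. Run independent replicates, then compare radial profiles and A/B segregation across the closing rounds. Shifts exceeding the replicate spread mean the answer still depends on the cutoff.

Finally, check the gene positions against imaging or TSA-seq that you have not fitted, because 0.002 rests on idealized simulations without ligation noise. Fibroblast nuclei are flat, so consider adding lamin DamID restraints to improve lamina association. If the library is poor in interchromosomal pairs, add both DamID and FISH restraints where available.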